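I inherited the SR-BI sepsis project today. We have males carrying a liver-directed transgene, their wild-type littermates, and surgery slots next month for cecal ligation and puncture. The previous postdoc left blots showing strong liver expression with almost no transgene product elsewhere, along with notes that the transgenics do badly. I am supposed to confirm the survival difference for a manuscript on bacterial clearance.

Those blots cannot clear the adrenals, which depend on HDL that this liver may be taking away. They could be nearly empty before I operate. That is not established for our line, so I will stain for cortical lipid and compare corticosterone between genotypes during sepsis.

I also need four survival groups, with methylprednisolone plus fludrocortisone or vehicle for each genotype. Do treated transgenics outlive vehicle transgenics? That is my test, because merely matching treated littermates could mean I harmed the littermates. The clearance claim must wait for those answers.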